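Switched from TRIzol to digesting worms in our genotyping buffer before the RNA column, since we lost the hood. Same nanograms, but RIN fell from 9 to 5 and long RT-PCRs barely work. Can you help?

The digestion is almost certainly damaging your RNA. Genotyping buffer doesn't immediately inactivate the worms' RNases as TRIzol does, so they probably get to work during the warm incubation. It also usually contains magnesium, which fragments RNA at high temperature, especially if you kept the 95°C proteinase K inactivation. The fragments still count as nanograms, but few are long enough for your RT-PCR.

You can fix this without a hood by breaking the worms directly in your column kit's guanidine lysis buffer, using 40 mM DTT in place of β-mercaptoethanol. Don't keep the digestion even as a softening step, since the damage is done before you shear, and milling alone should recover about as much RNA. Wash the worms, remove nearly all the liquid, and add 350 to 600 µL of buffer to a pellet of up to about 30 µL. Immediately bead-beat with 0.5 mm zirconia beads for two or three 30-second bursts, cooling between them. Check a drop for broken worms, since guanidine alone penetrates the cuticle poorly. Then spin out the debris, add ethanol and run the column with DNase as usual. Keep bleach away from the guanidine waste.

Without a bead beater, grind the pellet under liquid nitrogen and add buffer before it thaws, or for just a few worms, use several rapid freeze-thaw cycles in the guanidine buffer with hard vortexing. If yield is low, disrupt for longer first. If you still need proteinase K, add it after disruption in guanidine, following the kit's fibrous tissue protocol, and recheck the RIN. Never heat-inactivate it, because the column removes it.

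To confirm, split one batch of worms between your current method and the new one, and put some good TRIzol RNA through the column alone. I'd expect the new prep to reach a RIN of 8 or better. If the old RNA degrades too, replace the water, DNase and column reagents. If only the worm preps stay poor, disrupt them faster or borrow a hood for the TRIzol steps.

The RIN 5 samples may still serve for short qPCR amplicons with random priming, but don't compare them directly with your TRIzol preps, and re-extract for the long products.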